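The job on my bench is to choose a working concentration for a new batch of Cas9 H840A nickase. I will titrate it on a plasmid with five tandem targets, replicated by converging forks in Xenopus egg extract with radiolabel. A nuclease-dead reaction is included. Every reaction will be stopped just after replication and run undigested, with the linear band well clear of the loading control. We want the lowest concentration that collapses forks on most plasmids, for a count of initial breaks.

I should think about whether five targets suit this measurement. They cause trouble when the question is completion of repair. In egg extract, forks converging on five tandem H840A targets break efficiently and then show no detectable completed synthesis, although a single target does give some. Someone scoring a late digest could wrongly decide that converging forks cannot finish repair.

My reactions end just after replication, however, and all I am counting is the initial break. Collapse comes before repair, and I read it from undigested monomers. Whatever explains the missing late signal, my number depends on neither the repair step nor the recovery of a repaired fragment. Efficient collapse is exactly the property I want.

For each lane I will measure the linear monomer signal, L, and the circular monomer signal, C, and calculate the collapsed fraction as f = 2L/(L + C). The factor of two is there because a collapse breaks one of two daughters. I will run the five-target titration as planned and take the lowest concentration on the plateau.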